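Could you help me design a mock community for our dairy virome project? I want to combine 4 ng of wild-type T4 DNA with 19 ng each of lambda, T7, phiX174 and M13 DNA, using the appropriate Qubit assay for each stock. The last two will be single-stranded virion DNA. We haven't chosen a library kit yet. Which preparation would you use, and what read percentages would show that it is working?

T4 DNA pooled by Qubit receives around two to three and a half times its nominal read share in single-stranded ligation libraries, especially when it is a small part of the input. Your 5% should therefore appear as roughly 10–18%, and a pass mark centered on 5% would reject a good library.

First, choose single-stranded ligation anyway, using SSLR or xGen. It keeps T4's glucosylated, hydroxymethylated DNA and recovers phiX174 and M13 nearly proportionally. Multiple displacement amplification all but eliminates T4, even in a half-hour reaction, and inflates minority single-stranded genomes. Nextera would undercount your two single-stranded phages about thirtyfold.

Second, before mixing anything, put T4 and lambda through the same RNase treatment and cleanup. Read both by NanoDrop and by Qubit dsDNA HS. Lambda shows how closely the instruments agree on ordinary DNA, while T4 typically reads about threefold higher on NanoDrop. Poor dye binding is the probable source of the surplus reads, but that link has not been proved, so don't take the NanoDrop value as the true mass.

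Third, if T4's disagreement clearly exceeds lambda's, calculate k = (T4 NanoDrop/T4 Qubit) ÷ (lambda NanoDrop/lambda Qubit). Supposing the ratios were 3.0 and 1.2, k would be 2.5.

Fourth, weight T4's mass by k and leave the others alone. It would count as 2.5 × 4 = 10 against their combined 76. You would predict 10/86, or about 12%, for T4, and 19/86, or about 22%, for each remaining phage. Allow for a twofold error in this preliminary correction.

Finally, after sequencing, compare the four ordinary genomes with T4 left out. Each should supply about a quarter of their combined reads. If they do, and T4 is elevated about as forecast, accept the library and move on to your dairy samples.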